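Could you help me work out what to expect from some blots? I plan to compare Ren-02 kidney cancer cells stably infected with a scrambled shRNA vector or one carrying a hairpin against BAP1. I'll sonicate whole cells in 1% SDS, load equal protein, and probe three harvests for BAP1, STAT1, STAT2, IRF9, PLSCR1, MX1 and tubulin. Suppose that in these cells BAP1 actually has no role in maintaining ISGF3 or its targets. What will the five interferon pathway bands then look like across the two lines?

You should see STAT1, STAT2, IRF9, PLSCR1 and MX1 at about the same intensity in both lines, with BAP1 reduced in the knockdown and tubulin even.

What could disturb that is the hairpin itself, since an shRNA can repress unintended transcripts or trigger double-stranded RNA sensing. All five proteins are interferon-inducible, so they could shift together. However, both lines have been through infection and selection, and both express a hairpin, so the general stresses are shared, and any acute response to the virus should have faded in stable cultures. This particular sequence would have to provoke lasting interferon signalling or happen to hit a regulator of the pathway. That is possible, and you would check an observed difference with a second hairpin, but nothing here makes it the likely outcome. Your SDS lysis also recovers nuclear and cytoplasmic protein alike, so a change in localisation won't mimic a change in amount.

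Expect matching bands for all five, with some scatter between harvests and no consistent direction.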